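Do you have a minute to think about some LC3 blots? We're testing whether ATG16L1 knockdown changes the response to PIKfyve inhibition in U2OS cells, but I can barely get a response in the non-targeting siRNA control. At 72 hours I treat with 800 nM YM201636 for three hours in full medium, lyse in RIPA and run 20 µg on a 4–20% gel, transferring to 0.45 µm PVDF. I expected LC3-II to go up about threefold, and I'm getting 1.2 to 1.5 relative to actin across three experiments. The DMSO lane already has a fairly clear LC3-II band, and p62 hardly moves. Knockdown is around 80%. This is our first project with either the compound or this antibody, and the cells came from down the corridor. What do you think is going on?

Most likely you're seeing a real but small response to a mild treatment. Three hours at 800 nM in full medium may not give threefold in U2OS, especially with a clear basal band. p62 changes slowly, so its staying flat is unsurprising.

I'd consider these causes, in order:

- The exposure is too short or too little drug reaches the cells. LC3-II accumulation is often much clearer overnight. YM201636 can also precipitate with leftover transfection reagent. Whether that still matters at 72 hours is uncertain, but wash all wells at least three times with warm complete medium before dosing. Look by phase contrast for precipitate and for vacuoles, which should be obvious within two or three hours. If vacuoles are scarce even in untransfected cells, make a fresh stock and raise the dose.
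- Your baseline is raised. Transfection lipid, crowding and spent medium can all increase LC3-II and squeeze the fold change. Replate the day after transfection, feed the day before treatment and aim for 60 to 70% confluence. Test the borrowed cells for mycoplasma too, since it alters autophagy.
- The blot is compressing the difference. Use 0.2 µm PVDF, 20% methanol and a short transfer to retain LC3. Normalise to total protein, since actin can saturate at 20 µg. Your gel is fine.

Before another knockdown, run one pilot in untransfected cells with DMSO and 0.8 and 2 µM YM201636 for 3 and 16 hours. Include 100 nM bafilomycin A1 for three hours as a positive control, plus non-targeting siRNA wells with DMSO or your current treatment.

If bafilomycin gives a strong rise, the cells and antibody are fine, and you can take the mildest YM201636 condition that works clearly. If none does, try 100 nM apilimod. If only untransfected cells respond well, add more washes and reduce the lipid. If even bafilomycin barely works, suspect detection or low basal flux, and repeat it during two hours in EBSS to separate them.

For the real experiment, keep drug conditions with and without bafilomycin to distinguish increased formation from blocked degradation. The remaining 20% of ATG16L1 can support substantial lipidation, so confirm that knockdown reduces the bafilomycin response before trusting a negative result.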